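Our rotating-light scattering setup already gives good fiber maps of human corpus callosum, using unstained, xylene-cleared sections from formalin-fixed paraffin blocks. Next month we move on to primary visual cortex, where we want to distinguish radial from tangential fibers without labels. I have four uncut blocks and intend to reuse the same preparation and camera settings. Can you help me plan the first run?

Drop the xylene step and put the sections on the instrument with their paraffin intact. Success in callosum says little about cortex, because white matter tolerates dewaxing while gray matter signal falls to noise level. Even staining gives an incomplete recovery.

Expect much brighter images, so find a shorter exposure on the waxed tissue and keep it for every angle.

Start with two adjacent sections, since the cortical gain is only lightly documented. Confirm that both show coherent, matching orientations, then dewax one and rescan it to see the difference on your own setup.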